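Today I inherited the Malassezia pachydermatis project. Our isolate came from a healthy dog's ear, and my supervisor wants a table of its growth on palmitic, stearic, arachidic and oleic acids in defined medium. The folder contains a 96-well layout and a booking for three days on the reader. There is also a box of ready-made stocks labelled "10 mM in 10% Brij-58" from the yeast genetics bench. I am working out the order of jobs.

A quick run with that box would probably give me a table saying that the isolate uses none of these acids. Brij-58 works for Saccharomyces synthase mutants, yet starved Malassezia fails in it even on 1 mm-scale supplements, specifically 1 mM oleic or palmitic acid. If I skipped starvation, I might instead rank small rises caused by leftover Dixon lipid. Nobody knows whether Brij inhibits the cells or fails to deliver the acid, but diluting it is no cure.

My main job is therefore to remake the stocks in Tergitol NP-40, which I must not confuse with Nonidet P-40. At 1%, it lets cells grow well on those two acids without feeding them itself. Tween would be no use, as it brings its own mixture of chains.

On Monday I will lift colonies from modified Dixon agar into water and set up about 5 million cells per ml in minimal medium lacking lipid and detergent. They will shake at 33°C until Thursday, which should cost me only about a quarter of them. Meanwhile I will warm each acid into 10% Tergitol at 10 mM and filter it.

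On Thursday I will rewarm the saturated stocks and dilute stock and cells tenfold each into minimal medium, at 150 µl per well. The reader will shake at 33°C and take hourly OD600 readings for 72 hours. I will subtract each supplement's own uninoculated blank and check by microscope that any cloudiness is yeast, because my three saturated acids can all form particles.

Before filling in the table, I want clear Tergitol-only wells, similar growth on palmitic and oleic acids, and stronger growth on 2 g/l ox bile with Tergitol. Stearic and arachidic acids should give modest growth. Starved cells put back in Dixon should recover in about a day, and if they do while palmitic acid fails, I will look at the carrier first.

The evidence for this species is thin and comes from one strain. I will keep the old palmitic stock for a side-by-side check, with each detergent also run alone.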